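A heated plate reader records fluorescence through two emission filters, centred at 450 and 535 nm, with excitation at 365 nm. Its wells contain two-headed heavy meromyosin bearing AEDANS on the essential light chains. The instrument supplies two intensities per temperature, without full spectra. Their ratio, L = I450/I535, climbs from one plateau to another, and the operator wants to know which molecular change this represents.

Each channel sums light from all the labelled chains. Suppose a fraction f is free and the rest is bound. Let F and B be the blank-corrected signals from equal amounts of free and bound chain. Then

L = [(1 − f)B450 + fF450]/[(1 − f)B535 + fF535].

Define LB = B450/B535, LF = F450/F535 and w = fF535/[(1 − f)B535 + fF535]. Substitution gives

L = LB + w(LF − LB).

Because w increases with f, release moves the ratio in the direction of LF − LB. Nothing requires that difference to be negative, since the free chain supplies its own surroundings for the dye. Reading every rise as burial in denatured protein assumes a sign that has not been measured.

The procedure follows directly. Obtain LB from unheated complex and LF from wells of labelled chain alone, using identical buffer and gain settings, then heat both together. If LF exceeds LB and remains constant, the climb most likely reflects chains leaving as the regulatory domain melts. If they are equal, release alone produces no step.

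Evidence for a bluer free chain is narrow, so include those wells for every new construct. Treat w cautiously, because chains trapped in aggregates could add a third signal.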